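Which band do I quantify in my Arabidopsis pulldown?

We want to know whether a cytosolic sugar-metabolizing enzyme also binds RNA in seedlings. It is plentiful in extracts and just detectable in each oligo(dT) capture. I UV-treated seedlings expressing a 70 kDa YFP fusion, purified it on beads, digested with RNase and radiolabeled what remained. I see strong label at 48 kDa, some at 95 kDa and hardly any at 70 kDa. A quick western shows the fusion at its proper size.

These images arise from two different measurements. The western reports how much tagged protein is present, while radioactivity reports RNA that both crosslinked and accepted label. A form too scarce for a quick western can therefore dominate the autoradiograph. Quantifying only 70 kDa could discard your enzyme's binding as contamination.

Start by assigning the bands. Run inputs and pulldowns washed in 1 M NaCl, with and without UV, including untagged seedlings and a known RNA-binding protein. Record radioactivity across the whole membrane, then probe that very membrane for YFP, exposing long enough to see faint species. Look for matches at every labeled position, with neither signal in untagged plants. Label with no YFP counterpart could be a partner.

Next, read the unirradiated lane. If an extra YFP band is missing there, consider an RNA adduct or crosslinked partner and vary the RNase dose. If it is present but unlabeled, attached RNA doesn't explain its mobility, but it could still have formed in your extract.

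That is the main worry at 48 kDa, since plant extracts are rich in proteases. See whether the band builds up as lysate sits, declines with protease inhibitors or is lost with YFP on the opposite end. Don't claim a binding subpopulation until cleavage after lysis is excluded.

Then quantify each matched band as its counts minus background, divided by its own unsaturated YFP signal. For a form comprising a twentieth of recovered protein, using total YFP understates labeling twentyfold. Judge its cellular abundance from the input. The faint 70 kDa band may still bind RNA that the kinase reaches poorly.

If some treatment improves capture, check that the minor form and its label rise together. Binding through a minor form has very little precedent, so use denaturing repurification and mass spectrometry to identify yours and exclude a partner.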